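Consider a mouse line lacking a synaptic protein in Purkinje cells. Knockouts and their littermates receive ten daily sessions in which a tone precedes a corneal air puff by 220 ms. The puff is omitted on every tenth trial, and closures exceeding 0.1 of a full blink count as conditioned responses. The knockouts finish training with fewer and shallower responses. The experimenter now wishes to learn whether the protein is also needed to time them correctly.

Small, randomly timed eyelid movements can cross a 0.1 threshold, and they make up more of the detections in an animal that learns poorly. A simple average therefore draws the knockouts' onset and peak times toward the middle of the search window, even if their learned blinks are punctual.

Begin by plotting amplitude against latency for each genotype, using tone-only trials with steady baselines. Learned blinks tend to be large and peak near the expected puff, whereas incidental movements form a low, scattered band. Then make each trial's amplitude part of the primary model, fitted once for onset and once for peak:

`latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Centering amplitude within mouse or genotype would undo the adjustment. The genotypes must also overlap in amplitude for the estimate to be reliable.

Repeat the comparison with a threshold above the scattered band, chosen blind to genotype. A difference that survives among large blinks of similar size supports a timing deficit. Present the unadjusted estimate too, since adjustment can conceal a real effect on both size and timing.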